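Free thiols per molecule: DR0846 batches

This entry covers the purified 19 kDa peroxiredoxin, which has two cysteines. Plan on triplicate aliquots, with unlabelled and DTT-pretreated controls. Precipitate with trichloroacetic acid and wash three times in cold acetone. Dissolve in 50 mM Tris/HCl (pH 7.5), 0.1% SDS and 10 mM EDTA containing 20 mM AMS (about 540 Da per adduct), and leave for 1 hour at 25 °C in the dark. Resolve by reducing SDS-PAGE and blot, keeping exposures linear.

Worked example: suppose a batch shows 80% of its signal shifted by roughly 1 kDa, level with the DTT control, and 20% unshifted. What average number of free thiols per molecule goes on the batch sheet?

Each free thiol takes up one AMS molecule and gains about 0.54 kDa, so a shift of roughly 1 kDa corresponds to two labelled cysteines. Apparent masses on a gel are approximate, which raises the possibility that the shifted band carries only one adduct. However, it runs level with the DTT-pretreated control, in which both cysteines should be available. Acid precipitation and acetone washing remove the DTT, and an hour with 20 mM AMS in SDS provides a large excess of reagent on denatured protein. Labelling that stops cleanly at one cysteine is therefore unlikely.

The unshifted band could in principle contain reduced protein that escaped labelling or oxidised during handling. Trichloroacetic acid suppresses thiol chemistry, EDTA limits metal-catalysed oxidation, and AMS is present as the pellet dissolves. Incomplete labelling would also tend to leave an intermediate, singly modified band, and none is described. The unshifted 20% is best read as having no free thiols, most probably because its cysteines were in disulfides. Reducing electrophoresis opens those bonds only after labelling and leaves the AMS adducts attached, so any disulfide-linked dimers are counted with the monomers.

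Finally, the blot signal must reflect the amount of each form. AMS could alter antibody binding, but the bias would have to be substantial: a 20% difference in response would move the result by less than 0.1 thiol per molecule. With linear exposures and two small adducts on a denatured protein, there is no particular reason to expect more.

The average is therefore (0.80 × 2) + (0.20 × 0), and the batch sheet should record 1.6 free thiols per molecule, with 80% of the protein fully reduced and 20% having no free thiol.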